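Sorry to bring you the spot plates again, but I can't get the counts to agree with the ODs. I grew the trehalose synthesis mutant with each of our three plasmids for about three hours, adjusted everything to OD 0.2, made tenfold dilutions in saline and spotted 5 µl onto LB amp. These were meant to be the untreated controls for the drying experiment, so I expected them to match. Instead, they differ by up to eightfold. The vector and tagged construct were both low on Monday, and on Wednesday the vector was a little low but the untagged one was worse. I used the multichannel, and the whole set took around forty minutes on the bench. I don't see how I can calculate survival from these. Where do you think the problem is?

I'd suspect the dilution series first, because the low strain changes between days. A 1.5-fold error per step becomes nearly eightfold over five steps, and poor mixing or a loose multichannel tip can do that. Transfer 20 µl into 180 µl, check the levels in the tips, mix ten times and change tips at every step. Counts from 5 µl are also noisy, so use three 10 µl spots and count those with roughly 10 to 40 colonies.

Next is plasmid loss. Cultures destroy ampicillin quickly, letting plasmid-free cells add to the OD without growing on your plates. Start from fresh colonies, wash the inoculum and use carbenicillin at 100 µg/ml. Forty minutes in saline is usually harmless, but check whether the low samples waited longest, and spot each series promptly.

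To separate these, make three independent dilution series from each culture and spot onto both plain LB and LB amp, then spot again forty minutes later. Disagreement between series means pipetting, lower counts on amp suggest plasmid loss, and a drop over time implicates the wait. If spots stay erratic, dilute in tubes and spread 100 µl.

Your strains needn't match exactly, since survival is each culture's dried count divided by its own untreated count. Once repeat series agree within about twofold, go ahead with the drying.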